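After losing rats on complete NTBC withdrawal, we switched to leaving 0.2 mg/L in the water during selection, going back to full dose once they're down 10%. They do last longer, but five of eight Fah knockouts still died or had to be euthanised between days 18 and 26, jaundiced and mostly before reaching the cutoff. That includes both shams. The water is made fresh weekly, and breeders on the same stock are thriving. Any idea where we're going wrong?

Most likely they're on 0.2 mg/L for too long, because your weight cutoff triggers rescue too late. That dose only slows liver failure, and they get less once they feel ill and stop drinking. Jaundice in the shams points to tyrosinaemic liver failure rather than the cells, and thriving breeders largely clear the stock.

Weight doesn't reliably track liver injury in these rats. Ascites can hide wasting, and a young rat that merely stops gaining is already in trouble. Put the survivors back on full dose now. Next time, use fixed cycles of seven days at 0.2 mg/L and four at 5 mg/L, starting a week before transplantation and continuing throughout. Give staff dated water changes, and never extend a low period because a rat looks well. Even nine-day periods can kill over repeated cycles.

Your colony's tolerance may differ, so before committing more cells, pilot five-day and seven-day low periods in a few untransplanted knockouts for two months. Measure bilirubin and ALT at baseline and twice weekly, check fibrosis at the end, and choose the longest tolerated period that ends before bilirubin climbs. If neither is tolerated, lengthen recovery or raise the low dose slightly, though by 0.5 mg/L injury may be too mild for good selection.

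Poor drinking or a dilution error could be making things worse, so weigh the bottles daily and check the calculation for the low-dose water, which the breeders don't test. Liver and kidney histology from the dead rats should confirm the diagnosis, with hepatocyte and proximal tubular injury.

Agree triggers for rescue ahead of schedule with your vet, such as weight loss, rising bilirubin, reduced eating or drinking, or three days of stalled growth. Give rescue NTBC by mouth at 1 to 2 mg/kg daily, with warmed fluids, glucose and wet mash, because changing the bottle does little for a rat that isn't drinking. Marked jaundice with lethargy should be a humane endpoint whatever the weight.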